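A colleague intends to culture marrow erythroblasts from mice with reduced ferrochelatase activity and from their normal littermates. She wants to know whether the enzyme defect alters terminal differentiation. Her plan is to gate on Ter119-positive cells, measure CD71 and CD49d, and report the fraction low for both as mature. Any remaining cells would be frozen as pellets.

The plan needs slides before anything is frozen. Ferrochelatase completes heme synthesis, so this comparison disturbs a pathway in which marker staging calls for care. Human HUDEP-2 erythroblasts with ALAS2 mutations make less heme and show lower CD71 and CD49d than wild type, yet have a smaller proportion of morphologically mature cells. That disagreement is not established for mouse marrow or ferrochelatase defects, so she should validate the markers in her own cultures. Requiring both to be low is no safeguard, because a single defect can move them together.

She should stain part of every harvest with May-Grünwald-Giemsa and tally the stages, preferably stressing nuclear condensation over hemoglobin-dependent color. For validation, she can sort both genotypes from parallel cultures through one tight CD71/CD49d gate and compare DNA-stained nuclei. Consistently different sizes would mean that the gate does not equalize nuclear maturation.

I recommend proceeding once the plan reports the marker-low fraction and the morphologically mature fraction as separate, clearly named results.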